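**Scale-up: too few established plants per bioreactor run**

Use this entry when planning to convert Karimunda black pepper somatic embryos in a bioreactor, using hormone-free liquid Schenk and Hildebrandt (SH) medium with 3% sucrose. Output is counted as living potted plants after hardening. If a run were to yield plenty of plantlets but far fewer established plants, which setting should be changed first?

**What to look at:** Start with the sugar, before adjusting aeration or adding a rooting stage. Pepper embryos converted in liquid with 3% sucrose develop weak taproots, and around half fail during hardening even after a passage on charcoal medium. In 3% glucose they develop thick, branching taproots and nearly all survive direct potting. Bioreactor plantlets also survive well after glucose conversion.

**Why it helps:** The better roots may account for the survival, although glucose plantlets are also less glassy and are spared a transfer. The remedy works whichever of these matters.

**What to leave alone:** Keep the multiplication cultures on hormone-free SH with 1% sucrose, in the dark at 25°C. They barely increase in 3% glucose.

**Correction:** Charge the vessel with hormone-free SH containing 30 g/L glucose at pH 5.8, and inoculate with embryos at the torpedo stage or beyond. Provide 16-hour days and exchange the medium after 15 days. At 30 days, move the plantlets straight into 1:1 sand and potting soil, and cover them with moistened clear bags for 15 days.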